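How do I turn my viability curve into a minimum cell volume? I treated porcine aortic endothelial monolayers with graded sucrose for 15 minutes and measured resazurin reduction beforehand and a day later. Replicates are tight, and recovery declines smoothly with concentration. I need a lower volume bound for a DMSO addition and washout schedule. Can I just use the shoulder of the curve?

That shoulder only tells you what they tolerate in sucrose. People expect sugar to be inert, yet it can injure endothelial monolayers more than nominally equal NaCl, so you may be underestimating their tolerance of shrinkage. Not every lab sees this, and you should test it in your porcine cells.

Rerun sucrose alongside NaCl in the same base buffer, at 500, 1000 and so on up to 4000 mOsm/kg. Match them carefully: molality m adds around m(1 + 0.095m) Osm/kg for sucrose and 1.85m to 2.0m for salt. Assuming ideal sucrose puts your highest point about 30% over target, so measure the solutions too.

Keep your timing, and normalize each well's after/before signal to isotonic wells given identical washes. If the curves coincide, volume is the likely culprit. Otherwise, something else contributes, and you should examine osmolalities and cell attachment.

Take an osmolality below the earlier shoulder and divide isotonic osmolality by it. For example, 300/1200 would allow shrinkage to 25% of the osmotically active volume. Validate that with your whole DMSO schedule.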